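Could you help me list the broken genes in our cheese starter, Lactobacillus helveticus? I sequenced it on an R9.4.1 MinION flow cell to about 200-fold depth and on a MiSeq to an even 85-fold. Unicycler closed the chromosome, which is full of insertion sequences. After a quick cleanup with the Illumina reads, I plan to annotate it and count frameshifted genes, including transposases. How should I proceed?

Fix the consensus first, because leftover indels mimic frameshifts, and short reads cannot reliably correct repeated transposases. Run medaka once on the Unicycler assembly, using your basecaller's model, then four rounds of NextPolish with the MiSeq reads. Expect medaka to raise errors from tens to thousands. Most are homopolymer indels that NextPolish removes, while long-read repairs in repeats probably persist. You should finish with a handful of errors instead of several dozen. Only then annotate and count frameshifts. Evidence across species is thin, so confirm each candidate in both read sets.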